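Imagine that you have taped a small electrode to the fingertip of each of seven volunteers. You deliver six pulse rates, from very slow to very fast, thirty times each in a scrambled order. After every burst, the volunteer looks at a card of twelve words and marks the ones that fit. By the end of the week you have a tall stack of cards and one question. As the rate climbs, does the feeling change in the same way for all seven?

Most of you would match up the words and correlate how often they were marked. Now picture a volunteer who says "ticking" for slow rates and "vibrating" for fast ones. Her neighbor says "beating" and "prickly," and switches at exactly the same rate. Your correlation calls that disagreement. Could you subtract each word's average? You could, but her change would still sit in two columns and his in two others.

Here is the idea to remember. Ask how different two rates are in her words, ask the same in his, and compare those distances.

First, set aside cards where nothing was felt, and make each person a rate-by-word table of proportions. Second, run principal components on each table separately, with columns centered but not standardized, keeping 95% of the variance. That is mostly tidying. Third comes the step that matters. For every two rates, subtract their component scores, square the differences, add them, and take the square root. Fourth, scale each person's matrix so its maximum is one, and average their matrices if they have several. Fifth, keep one triangle, which here holds fifteen distances. Leave out the diagonal, whose zeros give you agreement for free. Sixth, find Pearson's r between every two people's distances and average. Show the word correlation beside it to describe vocabulary overlap.

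Then challenge your answer. Jackknife people for an interval, since the pairs overlap. Permute rate labels, rows and columns together, to see what chance gives. Correlate distances from random halves of each person's cards, and 2r/(1+r) estimates reliability. Draw the matrices, and if a slow-versus-fast divide dominates, recalculate on each side. Regress distances on differences in stimulus settings to ask whether mere intensity explains them.

Finally, matching distances cannot prove matching experiences. The method is also only lightly tested, so consider checking it against your volunteers' direct judgments of dissimilarity.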